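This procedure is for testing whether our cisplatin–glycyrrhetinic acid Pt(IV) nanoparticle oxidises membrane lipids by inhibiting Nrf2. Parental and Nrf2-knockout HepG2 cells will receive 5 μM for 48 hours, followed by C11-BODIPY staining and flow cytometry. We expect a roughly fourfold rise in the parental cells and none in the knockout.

1. Run vehicle, nanoparticle and free cisplatin together in both lines. Labs differ on how strongly such knockouts respond to cisplatin, so establish this in ours. Failure of both drugs suggests an assay ceiling or general resistance.
2. Include free ligand and cisplatin plus ligand at matched doses, to test the payloads without an activation step.
3. Record baselines beside fold changes, because the knockout starts higher.
4. At several times, measure total cellular platinum for uptake, and intact prodrug and freed ligand by liquid chromatography–mass spectrometry for release. This is the deciding step. The knockout can lose the nanoparticle response while cisplatin still works, probably because it reduces Pt(IV) to its active payloads more slowly. Cisplatin cannot settle the matter, since it enters differently and needs no reduction.
5. Complete step 4 whatever the glutathione level, because reduction can depend on protein cysteines instead.
6. Compare the genotypes. Similar uptake and release support Nrf2 dependence, whereas lower values require a repeat at matched active-drug exposure. Until then, record only that the response is absent in the knockout.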